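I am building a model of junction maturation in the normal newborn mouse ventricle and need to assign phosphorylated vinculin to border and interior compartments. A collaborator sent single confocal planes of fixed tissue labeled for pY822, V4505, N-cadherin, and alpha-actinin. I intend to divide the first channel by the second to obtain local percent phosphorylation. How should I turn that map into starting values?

Leave that map out of the model. The division assumes V4505 counts the phosphorylated molecules too, whereas in these hearts it marks adhesions and misses the largely cytoplasmic, punctate pY822 population. Interior pixels would yield huge ratios simply because their denominator is near background.

Build the compartments from your other two channels. Let alpha-actinin define the myocytes, N-cadherin their junctions, and the remaining cell interior their cytoplasm. After background subtraction, with thresholds taken from negative controls, calculate R = mean junctional pY822 / mean cytoplasmic pY822. Use R as a relative localization constraint. The junctional share of signal in a plane is R × Aj / (R × Aj + Ac), where Aj and Ac are the two areas.

Ask your collaborator whether the puncta disappear in Y822F newborns or, less conclusively, respond to phosphatase and appear with another phospho-antibody. Denaturing blots of phospho over total vinculin can constrain relative changes with age. Keep absolute percent phosphorylation as an unknown parameter, since these measurements do not supply it.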